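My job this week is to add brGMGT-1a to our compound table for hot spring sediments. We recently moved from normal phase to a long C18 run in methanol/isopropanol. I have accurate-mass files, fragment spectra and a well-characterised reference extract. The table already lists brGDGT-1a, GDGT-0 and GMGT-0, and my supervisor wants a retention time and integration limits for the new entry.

A rushed entry would put brGMGT-1a too early, copying the way GMGT-0 precedes GDGT-0, and might capture brGDGT-1b under the wrong name. I should begin just past brGDGT-1a, looking at m/z 1019.994 for two humps some 0.4 and 0.7 minutes later, before reviewing the whole trace. My limits will enclose both if their spectra show little loss of a complete alkyl chain. That spacing is known from only one method, so I will check our reference extract in both modes and enter the times I actually measure.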